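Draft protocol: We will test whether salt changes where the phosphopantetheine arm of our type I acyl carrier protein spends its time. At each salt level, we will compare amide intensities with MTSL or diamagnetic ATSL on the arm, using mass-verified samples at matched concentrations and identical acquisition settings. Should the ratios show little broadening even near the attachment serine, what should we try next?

Comments: Salt does reduce NMR sensitivity, but each pair shares a salt level, so that cancels.

What may not cancel is the use of two different probes. A probe can alter its host's interactions, so each may report on a different system. Mouse brain clocks respond less to an added clock protein when its partner carries a luciferase reporter, possibly because the fusion changes their interaction.

Here the suspect probe is ATSL. Slight as its difference from MTSL is, it can hold this arm in two long-lived states, probably against the protein surface. The mass remains single while peaks with the strongest enhancements split. Picking one component inflates the ratio about twofold, so the arm seems distant and a salt effect could be missed. Doubling cannot hide the complete bleaching expected nearest the serine, however, so first confirm by EPR that the nitroxide is still a radical, then inspect the ATSL spectrum for doubling and make the reference from an active MTSL sample itself:

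1. Record a holo spectrum and all paramagnetic data at each salt level.
2. Add fivefold excess ascorbic acid from a 200 mM stock to each MTSL sample, and incubate for two hours at 25 °C.
3. Recheck the pH, wait until returning peaks stop growing, and repeat the acquisition.
4. Overlay with holo, reject any reference with doubled peaks, and recalculate the ratios.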